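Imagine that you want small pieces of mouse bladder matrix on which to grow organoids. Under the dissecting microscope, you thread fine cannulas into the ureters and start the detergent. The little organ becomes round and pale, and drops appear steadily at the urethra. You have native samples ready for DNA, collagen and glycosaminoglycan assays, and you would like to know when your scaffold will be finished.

Waiting longer is unlikely to give you a good one. Start again, and this time cut the tip off the dome so that detergent passes through without collecting. If the bladder rounds up, enlarge that exit. Why? In rats, ballooning makes the wall thinner, strips much of its matrix, and leaves twice or three times as much DNA behind. For mice, this is an extrapolation, so work out your own flow rate. You are looking for sections free of nuclear material, with thickness, collagen and glycosaminoglycans close to those of your native samples.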